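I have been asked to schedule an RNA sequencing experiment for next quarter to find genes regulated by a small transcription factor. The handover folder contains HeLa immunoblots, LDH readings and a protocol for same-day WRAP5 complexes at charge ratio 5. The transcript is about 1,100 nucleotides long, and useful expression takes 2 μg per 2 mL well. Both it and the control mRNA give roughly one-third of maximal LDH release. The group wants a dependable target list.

Membrane damage from WRAP5 particles can depend on time since mixing as well as on dose. A month at 4 °C can remove much of it while leaving good expression. If I copy the same-day protocol, I will sequence injured cells, and subtracting an equally injured control may not recover targets masked by stress.

So formulation goes on my calendar first, 30 days before the pilot. For both transcripts I will add mRNA to peptide, at 3 nmol of WRAP5 per microgram, in matching volumes of 5% glucose. They get a 30-minute rest and five minutes of sonication, then go into the refrigerator mixed. I need spare peptide and frozen RNA too.

I cannot assume that sparse reporter evidence carries over to our factor. After checking particle size, I will put old and new preparations on one plate, measure LDH at 24 hours and load a single blot, because separately normalized blots could hide lost potency. I will book sequencing with age-matched batches once release is comfortably below 20% and the factor is adequately expressed.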